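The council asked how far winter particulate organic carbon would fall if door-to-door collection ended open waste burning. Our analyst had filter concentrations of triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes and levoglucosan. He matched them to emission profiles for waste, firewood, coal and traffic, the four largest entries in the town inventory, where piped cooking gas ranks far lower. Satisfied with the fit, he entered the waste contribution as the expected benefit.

This forecast may promise too much. Cooking gas emits little carbon but can supply plenty of PAHs, which his fit may credit to waste despite the triphenylbenzene constraint. That can lift the waste figure by about half and shrink unassigned carbon, with almost no warning from fit statistics. He should add natural gas to the base mass balance, even without a unique tracer, and forecast from that run. Evidence for the effect's size is thin, so he should show the council otherwise identical runs with and without gas.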